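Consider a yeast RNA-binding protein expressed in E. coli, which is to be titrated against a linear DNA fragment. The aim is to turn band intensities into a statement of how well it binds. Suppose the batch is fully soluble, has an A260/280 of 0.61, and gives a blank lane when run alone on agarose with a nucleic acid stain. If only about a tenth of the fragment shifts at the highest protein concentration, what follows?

Start with how the bands arise. Probe that stays bound to protein migrates slowly, while the remainder runs at its normal position. After background subtraction, the fraction bound is therefore f = shifted signal / (shifted signal + free signal).

Reading f as a property of the protein assumes that nothing carried with it is interfering. That assumption fails for bacterially expressed coilin, whose accompanying RNA survives even SDS gel purification and reduces the shift. An unchecked RNA-binding protein from E. coli would thus need RNase treatment before a low f could be believed.

Here the assumption has already been checked. The stained lane shows no RNA, and 0.61 falls within the rough range of 0.5–0.7 expected for protein free of nucleic acid. The protein is also in solution, so precipitation cannot explain the result. An RNase pretreatment would have nothing to correct.

Calculate f for each lane, using a probe-only lane as the baseline, and plot it against protein concentration. With f reaching only about 0.1, report weak binding to this fragment under these conditions.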